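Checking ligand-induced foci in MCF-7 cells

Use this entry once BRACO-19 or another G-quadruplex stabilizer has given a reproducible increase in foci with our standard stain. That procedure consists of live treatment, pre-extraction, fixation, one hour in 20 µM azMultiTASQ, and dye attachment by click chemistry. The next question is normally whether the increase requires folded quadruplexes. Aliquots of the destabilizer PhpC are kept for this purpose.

1. Always plate four groups: vehicle (V), stabilizer (L), PhpC alone (P) and both (PL). PhpC can itself push counts up with this stain, about 1.5-fold in nuclei and several times over in cytoplasm.
2. Apply 20 µM PhpC one hour ahead of a four-hour exposure to the lowest effective, subtoxic stabilizer dose. Its weak binding makes order and dose matter.
3. Keep thresholds fixed, skip nucleoli, and score each compartment separately, because their baselines shift unequally.
4. Compare PL/P with L/V, using each experiment's means. Setting PL directly against L lets the foci added by PhpC disguise those it prevented.
5. Form R = (PL/P)/(L/V) and test its logarithm over independent experiments. A clear stabilizer response together with R under one points to suppression.
6. Require that L − V exceed PL − P and that foci remain resolvable, since high backgrounds and merged spots also reduce ratios.
7. Record P/V every time. The rise is only thinly documented, and its direction can reverse with another probe or protocol.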